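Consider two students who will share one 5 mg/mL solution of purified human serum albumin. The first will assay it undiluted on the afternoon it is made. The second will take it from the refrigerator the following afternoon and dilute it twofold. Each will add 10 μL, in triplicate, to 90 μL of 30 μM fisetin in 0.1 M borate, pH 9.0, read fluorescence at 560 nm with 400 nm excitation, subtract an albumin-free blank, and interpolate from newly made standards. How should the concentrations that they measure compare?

I'll start with what reaches the wells. The first student has 0.5 mg/mL albumin after mixing, or about 7.5 µM, and the second has about 3.8 µM. Both have 27 µM fisetin, so the probe is in excess. Binding need not be perfectly linear, and the raw signals may not differ by exactly twofold, but standards spanning both concentrations will account for that curvature. Making them anew also accommodates daily differences in the reagent and reader.

Could the night in the refrigerator unfold or aggregate enough albumin to change fisetin binding? To move the result clearly beyond ordinary assay scatter, I would need to lose roughly a tenth of the binding capacity. Albumin is a very soluble, disulfide-stabilised protein that normally keeps for days in the cold, and this solution is never frozen. At 5 mg/mL, adsorption to the tube would also remove a negligible fraction. I see no reason for a meaningful change in a capped tube overnight. The alkaline assay buffer meets the protein only at measurement, and does so equally for samples and standards.

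I therefore expect the first student to measure about 5 mg/mL and the second about 2.5 mg/mL, half as much. If the second multiplies by two to report the original stock concentration, they should agree at about 5 mg/mL, within ordinary pipetting and calibration error.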